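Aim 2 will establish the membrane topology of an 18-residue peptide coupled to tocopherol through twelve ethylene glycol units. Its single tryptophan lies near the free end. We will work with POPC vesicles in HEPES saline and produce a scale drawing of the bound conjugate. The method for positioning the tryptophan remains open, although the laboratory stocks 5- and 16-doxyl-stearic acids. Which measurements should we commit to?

Reviewer's response. Before defaulting to the stocked pair, consider that their depths are assigned by counting atoms along a chain that can fold. A position along a chain fixes a position in space only while that chain stays extended. Once it doubles back, supposedly remote groups become neighbours.

For this conjugate, the neighbours could be the 16-doxyl group, which probably snorkels, and a tryptophan resting on the membrane. Your drawing would then show a surface residue 1–2 nm down among the tails.

An exposed residue can be quenched by 16-doxyl and untouched by 5-doxyl, so that outcome cannot supply a depth. Commit instead to acrylamide titrations with and without vesicles, excited at 290 nm, with untagged peptide for comparison. Require a steep fall in the quenching constant, supported by a blue shift and brighter emission, before drawing burial. A red shift is also possible, since the tag may shield tryptophan in buffer and uncover it on anchoring.

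Establish binding with di-8-ANEPPS-labelled vesicles. Measure the 455/525 nm excitation ratio R at 670 nm emission and fit R/R₀ = 1 + A[P]/(Kd + [P]), where R₀ is the peptide-free ratio, [P] the peptide concentration, A the limiting fractional change and Kd the apparent dissociation constant. If bound peptide stays accessible, draw tocopherol inside the bilayer and tryptophan exposed to water at or above the headgroups, noting that its height was not determined.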